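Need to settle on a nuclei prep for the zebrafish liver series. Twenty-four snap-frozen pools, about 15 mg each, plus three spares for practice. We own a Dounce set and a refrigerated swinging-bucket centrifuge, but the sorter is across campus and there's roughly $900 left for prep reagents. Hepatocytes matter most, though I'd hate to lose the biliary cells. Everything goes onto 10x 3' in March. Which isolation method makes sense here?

I'd use Dounce homogenisation in a homemade mild detergent buffer, without sorting. It suits small frozen samples, avoids the trip across campus and leaves most of the $900 for RNase inhibitor.

Start with 1 mL of ice-cold 10 mM Tris pH 7.4, 10 mM NaCl, 3 mM MgCl2, 0.1% NP-40 and 0.2 U/µL inhibitor. Drop the tissue in frozen, give about ten loose and five tight strokes, and limit total lysis to five minutes. Dilute with PBS containing 1% BSA and inhibitor, filter at 40 µm and spin at 500 g for five minutes at 4°C. Remove the fat layer first, wash once and resuspend in about 100 µL with 1 U/µL inhibitor. Price the inhibitor for all 27 preps now, since wash volumes drive the cost.

Use the first spare to check lysis at two and five minutes with DAPI. Ducts resist homogenisation, so inspect the strainer and give any residue a few more strokes separately. On the second, try an iodixanol cushion only if lipid or debris persists, as it costs yield. Chopping in TST is the alternative if the Dounce damages nuclei.

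Rehearse the final method on the third, ideally with a pilot library to confirm biliary markers such as anxa4. In March, process four to six pools at a time, balancing groups across batches.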